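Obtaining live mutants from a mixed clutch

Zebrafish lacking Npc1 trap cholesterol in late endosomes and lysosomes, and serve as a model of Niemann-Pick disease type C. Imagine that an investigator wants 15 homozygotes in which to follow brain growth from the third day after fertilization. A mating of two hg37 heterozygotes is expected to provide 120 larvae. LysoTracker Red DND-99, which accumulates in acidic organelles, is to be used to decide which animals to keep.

Success depends chiefly on when the larvae are examined. On day 3, inspection directly after staining discriminates poorly, because homozygotes are only marginally brighter than their clutchmates. A 2-hour washout reveals a much clearer difference: strong fluorescence persists in the olfactory placodes of mutants and is lost from those of siblings. Larvae chosen by this sign are nearly all mutant, against roughly 25% of the unsorted clutch. The reason for the persistence has not been established.

Larvae reared at 28.5°C are rinsed twice and placed for 1 hour, protected from light, in a 1:1000 dilution of the dye in egg water. They are rinsed three more times and left for 2 hours in egg water alone. They are then anesthetized with 0.16 mg/ml tricaine, mounted in 3% methylcellulose and viewed with a fluorescence stereomicroscope.

For the brain growth series, the investigator should score the clutch at the end of the washout and recover 15 larvae whose placodes are still strongly red.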